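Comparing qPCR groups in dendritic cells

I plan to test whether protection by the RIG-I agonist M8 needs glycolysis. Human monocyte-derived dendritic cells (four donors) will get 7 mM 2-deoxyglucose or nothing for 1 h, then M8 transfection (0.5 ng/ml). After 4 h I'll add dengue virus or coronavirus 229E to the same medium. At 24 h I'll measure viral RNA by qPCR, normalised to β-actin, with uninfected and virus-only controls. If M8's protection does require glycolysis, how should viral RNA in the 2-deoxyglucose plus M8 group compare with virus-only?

The tempting prediction is that blocking glycolysis removes M8's protection, so viral RNA climbs back to the virus-only level. That assumes both viruses replicate normally in 2-deoxyglucose, which in your protocol stays in the medium throughout infection. Dengue depends on host glycolysis, and coronavirus replication is also sensitive to this drug. It additionally interferes with N-linked glycosylation, which dengue prM, E and NS1 and the 229E spike rely on, and it causes ER stress. At 7 mM, against roughly 11 mM glucose in standard RPMI, substantial suppression of both viruses is likely.

That could give you the wrong answer while every control looks fine. Suppose, for illustration, that M8 alone cuts viral RNA to 5% and the drug alone cuts it to 10%. Even if M8's protection vanished completely, the combination would read 10% of virus-only, and you would conclude that protection was largely intact. Neither uninfected nor virus-only wells would reveal this.

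A day of metabolic stress could also alter viability or β-actin RNA. That is probably a smaller effect, but check viability, raw Ct values and a second reference gene.

So even if protection does require glycolysis, I would expect the 2-deoxyglucose plus M8 group to stay well below virus-only, possibly as low as M8 alone. For each virus and donor, run virus-only, M8 plus virus, drug plus virus, and both plus virus, with matched mock transfections. Then compare M8's fold reduction with and without the drug. Dependence on glycolysis predicts that the combination will be close to drug plus virus, while M8 still protects strongly without the drug. If the drug alone pushes viral RNA down to the residual inoculum level, that comparison is uninformative, and you will need a lower dose or a washout before infection. Measuring IFNB1 and IFIT1 just before adding virus will show independently whether the drug blunts the response to M8.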